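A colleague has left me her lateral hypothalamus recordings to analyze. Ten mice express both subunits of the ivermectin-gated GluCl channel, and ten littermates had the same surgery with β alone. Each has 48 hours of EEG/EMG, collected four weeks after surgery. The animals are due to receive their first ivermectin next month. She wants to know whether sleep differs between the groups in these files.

A rushed answer could hide a dark-phase difference inside a daily average, or count thousands of epochs as independent observations. I'll keep the phases apart and treat each mouse as one unit.

With GluCl, I also think about the ligand. At 10 mg/kg i.p., ivermectin alone can keep mice awake at the expense of NREM and REM, which resembles silencing sleep-promoting cells. The limited evidence points to a narrow working range near 5 mg/kg, with 2.5 too low to change sleep. These mice, however, have never received it. No drug effect can be in the files, so I have nothing to subtract and no dose to validate before answering.

The ordinary group comparison is right. I'll score blind to group, calculate each animal's wake, NREM and REM minutes per phase, and average its two days. For each state I'll fit group, phase and their interaction, with mouse as a random effect. She will get the group differences with confidence intervals, described as a comparison of baseline sleep.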